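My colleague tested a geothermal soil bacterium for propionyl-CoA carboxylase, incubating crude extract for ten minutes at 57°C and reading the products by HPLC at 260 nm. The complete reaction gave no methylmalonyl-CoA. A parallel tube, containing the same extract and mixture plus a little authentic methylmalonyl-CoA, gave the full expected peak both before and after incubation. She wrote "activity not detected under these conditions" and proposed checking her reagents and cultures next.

Her reading is sound, and she should proceed. A missing peak can mislead when hot extract hydrolyzes the thioester before it builds up, leaving free methylmalonate that the UV detector cannot see. Here, however, added methylmalonyl-CoA lasted through the whole incubation in the same extract at the same temperature. Product made by the enzyme would have lasted too. Direct chromatography is therefore adequate, and there is no reason to set up isotope labeling for the free acid.

The next job is ordinary troubleshooting. She should run a known active carboxylase at its own working temperature to test the reagents, using fresh ATP and bicarbonate and confirming that magnesium and intact propionyl-CoA are present. Assaying a housekeeping enzyme will show whether extraction preserved activity in general. She can then try more protein and a fresh extract from cells actively growing on propionate with sufficient biotin.

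If the peak is still absent, she should report the negative result with its detection limit and growth conditions. Her present wording claims no more than the data allow.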